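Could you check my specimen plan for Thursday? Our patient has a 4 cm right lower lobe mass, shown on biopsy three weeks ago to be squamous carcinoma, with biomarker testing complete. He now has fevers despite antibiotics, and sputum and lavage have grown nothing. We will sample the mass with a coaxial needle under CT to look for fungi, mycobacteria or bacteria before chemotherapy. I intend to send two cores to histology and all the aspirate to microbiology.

Go ahead as planned. When cancer is still in question, part of the aspirate, drawn through the introducer after coring, belongs in formalin for a cell block, because it can catch tumors that the cores miss. Your patient's mass already has a diagnosis and complete biomarkers, so finding tumor cells again would change nothing. Fix the cores in 10% formalin and request organism stains. Then aspirate through the introducer just before withdrawing it, and send the whole sample, sterile and unfixed, for cultures and, if tuberculosis is plausible, PCR.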